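Stir RNA-loaded magnetic beads in pure water, and within minutes they clump, probably linked by the RNA. In salty buffer with detergent they stay single. Since a magnet catches clumps more easily, a separator tested in water looks better at catching single beads than it is.

In sequencing, a cloned DNA circle may carry two unrelated inserts and two identical copies of the vector. Short-read software merges the copies, and the inserts seem to be one stretch. The mechanisms differ entirely, but both times several things pass for one.

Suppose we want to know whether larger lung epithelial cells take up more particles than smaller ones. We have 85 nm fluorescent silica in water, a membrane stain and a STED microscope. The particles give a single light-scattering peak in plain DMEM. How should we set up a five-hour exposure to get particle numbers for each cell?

We will be inferring a number of units from a number of objects, and that number falls whenever units merge. Like the beads, our particles may be single in one environment and stuck together in another. Like the sequence assembler, our software will fuse what it can't tell apart. Heavily loaded cells could score low, hiding any trend with size.

For silica, the troublesome environment happens to be the cell surface. Without serum, micrometre-sized agglomerates can form there even when light scattering and analytical centrifugation look excellent. They overload the STED detectors and cannot be segmented.

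We can't borrow the beads' detergent, which would dissolve our cells. Use DMEM with 10% fetal bovine serum, which probably works by coating the particles with protein. Add the stock freshly to 50 µg/mL, give 1 mL per well of a 12-well plate, and after five hours wash twice and fix. Image one coverslip first, and proceed only if the cells show discrete spots. Otherwise, reduce the dose.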